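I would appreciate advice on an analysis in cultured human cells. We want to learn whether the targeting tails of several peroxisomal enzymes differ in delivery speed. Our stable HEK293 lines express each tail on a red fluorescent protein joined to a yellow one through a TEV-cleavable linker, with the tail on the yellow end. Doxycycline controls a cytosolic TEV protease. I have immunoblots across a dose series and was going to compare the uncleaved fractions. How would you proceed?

An uncleaved band counts only protein that was never cut, and reaching a peroxisome may not protect it. These organelles import folded complexes, so protease can probably travel in on the linker and hide large differences among your tails. Red protein freed inside is trapped, however, which makes its location a record of import.

1. Find doses that give equal protease expression across lines and leave measurable red signal in both compartments.
2. Take live confocal images with constant settings and no saturation, using yellow to identify peroxisomes.
3. Subtract background and divide the peroxisomal red mean by the cytosolic red mean to get B.
4. Estimate the volume fraction v for your own cells by multiplying average peroxisome volume by their number per unit cell volume.
5. Calculate f = Bv/(Bv + 1 − v). This approximates the share imported before cleavage, and the fastest tail scores highest.

The case for protease entry is indirect and comes from yeast. Compare your images with your blots, after checking that protease-free cells show red puncta and tailless reporter stays diffuse.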